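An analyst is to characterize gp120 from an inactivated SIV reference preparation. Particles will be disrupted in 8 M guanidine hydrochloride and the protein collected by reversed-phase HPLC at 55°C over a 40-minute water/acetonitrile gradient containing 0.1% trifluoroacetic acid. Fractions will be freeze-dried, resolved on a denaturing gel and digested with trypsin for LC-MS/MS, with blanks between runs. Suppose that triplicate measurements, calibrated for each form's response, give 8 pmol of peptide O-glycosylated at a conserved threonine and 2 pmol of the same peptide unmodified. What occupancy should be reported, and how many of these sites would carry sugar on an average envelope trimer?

I'll follow the threonine from particle to detector, looking for anything that treats its two forms differently, since equal losses leave the ratio intact.

Guanidine separates the subunits and unfolds gp120 without breaking the sugar linkage. Next comes warm, acidic HPLC, where I could imagine sugar being stripped. Making a fully occupied site look like this would require removing a fifth of the glycans entirely. Forty minutes at 55°C in 0.1% trifluoroacetic acid may trim some sialic acid, but the GalNAc-threonine bond is much tougher, and a trimmed glycan still marks an occupied site.

Could one form be left behind? One small O-glycan hardly changes how such a heavily N-glycosylated protein elutes, freeze-dries or migrates on a gel. Selection becomes more plausible at digestion and extraction, since a sugar beside a cleavage site can slow trypsin and divert material into a longer peptide. However, even a 20% relative loss of glycopeptide would mean a true occupancy of about 83%, and nothing here suggests a larger bias.

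Finally, the two forms may ionize differently, and some sugar can fall off in the source. Calibration for each form handles the response difference, while peptide stripped in the source appears at the glycopeptide's retention time, so it can be distinguished from the unmodified form.

I would report 8/(8 + 2), or 80% occupancy. With three gp120 subunits, that gives an average of 2.4 glycosylated sites out of three per trimer, whether or not the subunits are modified independently.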